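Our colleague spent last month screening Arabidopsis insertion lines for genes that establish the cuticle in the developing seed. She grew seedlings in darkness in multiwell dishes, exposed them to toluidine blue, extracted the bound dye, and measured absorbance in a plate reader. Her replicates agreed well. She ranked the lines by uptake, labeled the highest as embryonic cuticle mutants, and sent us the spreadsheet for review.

Ranking seedlings by absorbance finds leaks but cannot date them, since a barrier that works in the embryo may fail after germination. Before keeping those labels, she should dissect stage-matched candidate and wild-type embryos that are full-sized but still undried. Younger material misleads, as even wild type stains freely until about mid torpedo. She should dip uninjured embryos for one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, rinse five times, and score many by eye. Using the plate reader on embryos would need separate validation.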